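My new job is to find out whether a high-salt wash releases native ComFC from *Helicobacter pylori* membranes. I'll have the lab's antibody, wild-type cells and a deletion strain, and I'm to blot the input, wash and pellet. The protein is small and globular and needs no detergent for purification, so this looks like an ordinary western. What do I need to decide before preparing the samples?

I'll leave these samples unboiled. With at least one antibody, boiling makes native ComFC vanish from the blot, so my usual heating could leave both wash and pellet looking empty. The unboiled band is faint but can be followed through fractionation.

I'll check our antibody on the first gel with heated and unheated input, using the deletion strain to identify the band. Without heat to stop proteases, I need ice, inhibitors and prompt loading. Unless the heated band is at least as strong, every fraction goes on unboiled.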